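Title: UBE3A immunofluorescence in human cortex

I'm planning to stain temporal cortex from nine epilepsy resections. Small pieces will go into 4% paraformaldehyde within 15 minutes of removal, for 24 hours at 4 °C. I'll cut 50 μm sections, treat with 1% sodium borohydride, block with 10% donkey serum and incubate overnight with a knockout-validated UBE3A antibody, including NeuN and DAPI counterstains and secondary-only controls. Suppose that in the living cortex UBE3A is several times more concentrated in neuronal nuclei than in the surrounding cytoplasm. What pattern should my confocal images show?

We are using fixed tissue to stand in for living cortex, so let's ask what changes between them. There are up to 15 minutes of ischaemia, plus the time for fixative to penetrate. Uniform degradation would cancel out of a nuclear-to-cytoplasmic ratio. Selective nuclear loss would not, but erasing a severalfold gradient would require most of a roughly 100 kDa protein to leave or be destroyed within minutes. That is unlikely in small, promptly chilled pieces.

We are also comparing two compartments that may admit antibody differently. Crosslinked nuclei could stain less efficiently, especially deep in a 50 μm section. With ordinary detergent permeabilisation and imaging at well-stained depths, that might alter the ratio but should not reverse it, and NeuN gives us a rough check on access. Lipofuscin adds signal mainly to the cytoplasm and survives borohydride, but its granules will be recognisable in our secondary-only sections.

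We should see bright UBE3A staining within the DAPI-defined nuclei of NeuN-positive neurons, perhaps sparing the nucleoli, with weaker staining in the surrounding cytoplasm and neuropil. That pattern should reflect the living distribution, although the intensity ratio will only approximate the concentration ratio.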